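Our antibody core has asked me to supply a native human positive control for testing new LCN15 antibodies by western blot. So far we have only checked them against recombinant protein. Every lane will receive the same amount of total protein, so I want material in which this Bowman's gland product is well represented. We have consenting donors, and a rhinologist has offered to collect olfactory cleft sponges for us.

The usual choice would be those sponges, but their abundant protein probably comes mostly from respiratory mucus, so a good antibody could look weak. Head-down lavage should supply roughly tenfold more LCN15 at equal loading.

I will have donors kneel, forehead to the floor, hold 1 mL of 37°C saline in one nostril for a minute, then stand and drain it into a tube for snap-freezing. I will start at 2 µg of protein per lane. Since the evidence is slim, I will verify enrichment over respiratory mucus with an established ELISA.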